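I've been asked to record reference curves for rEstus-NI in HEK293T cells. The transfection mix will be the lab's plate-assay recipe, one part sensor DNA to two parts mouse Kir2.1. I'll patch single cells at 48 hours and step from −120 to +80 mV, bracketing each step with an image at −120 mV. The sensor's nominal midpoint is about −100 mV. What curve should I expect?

Bleaching comes to mind first, but the bracketing images let me correct for it step by step. What about the ingredient inherited from another assay? It's tempting to ignore the channel, since the amplifier takes over its job of setting voltage. Yet making a protein's job redundant doesn't remove the protein. It can still act on its neighbours, and I'd be recording the properties of a pair under the name of one.

That is the case with Kir2.1, which probably packs against the voltage-sensing domain of ASAP-type indicators. Equal DNA masses cost rEstus-NI about half its response, and this mix is richer in channel. I should expect small, scattered responses, with midpoints moving toward −50 mV in strong expressers and some curves almost flat. I could easily write off a good sensor. Better series-resistance compensation wouldn't rescue it, because a nonconducting channel suppresses it just as much.

So the reference curve has to come from cells without Kir2.1. I'll transfect a sensor-only set beside the usual mix, normalize each cell to −120 mV and fit a Boltzmann curve, putting no faith in midpoints from flat traces. With ΔF = F(−120) − F(+80), I'll report the loss as 1 − ΔF(with channel)/ΔF(alone). If the plate assay must keep Kir2.1, I'll propose the sensor's A79W mutant, which loses only about 14% at equal DNA masses, and calibrate it in our own mix.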